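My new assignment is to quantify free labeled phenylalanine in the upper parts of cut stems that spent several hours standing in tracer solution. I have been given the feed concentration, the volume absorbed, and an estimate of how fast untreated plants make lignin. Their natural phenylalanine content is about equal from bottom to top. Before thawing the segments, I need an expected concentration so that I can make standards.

Most people would subtract normal lignin demand from uptake and spread the remainder along the stem. That could put me a hundredfold too high. Feeding seems to raise consumption, and the lignifying base probably strips out label as it enters, however even the natural pool looks. I will measure the lowest 2 cm, center my upper standards on one-twentieth of its labeled concentration, and extend them about twentyfold either way. That ratio rests on limited Arabidopsis evidence, so I will check consecutive 2 cm pieces before running everything.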